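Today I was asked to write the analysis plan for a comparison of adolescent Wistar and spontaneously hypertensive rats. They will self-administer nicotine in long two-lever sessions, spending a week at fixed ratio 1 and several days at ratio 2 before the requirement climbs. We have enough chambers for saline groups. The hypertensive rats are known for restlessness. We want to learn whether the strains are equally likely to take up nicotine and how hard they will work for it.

These counts will arise from a mixture of drug seeking, interest in cues, and plain movement. A restless rat can hit both levers and receive all the nicotine it wants while infusions cost a press or two. It may become selective only when that stops working. If I end its run at ratio 2, I will undercount acquisition mainly in one strain and lose its demand curve too. Keeping such rats in is the heart of my plan.

First I need a baseline. Long sessions can accumulate many infusions without drug, so I won't borrow a number. Each strain gets concurrent saline controls with identical cues and schedules.

From session three onward, I'll examine the latest three sessions. A rat passes discrimination if active presses average at least double inactive presses. It passes intake if mean infusions exceed its controls' upper 95% confidence limit for those sessions, mean + t × SD/√n, where n is the number of controls and t has n − 1 degrees of freedom.

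After ratio 2, I'll test catheters and exclude failures. Rats passing both criteria move on, and so do rats passing intake alone. The latter become late acquirers, with their demand data retained, if they reach 2:1 across three successive escalation sessions. Intake won't be judged again because rising prices push it down. Low takers and rats that stay indiscriminate are non-acquirers.

I'll report proportions at ratio 1, at ratio 2, and with late acquirers. The early figures still answer questions about speed.

The evidence behind this is slight, and price will be confounded with age, practice, and exposure. I'll list each rat's failed criterion, apply both tests to saline animals, compare demand with and without late acquirers, and compare intake in everyone and in acquirers only. Even if the gap loses significance, I won't call the strains equivalent.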